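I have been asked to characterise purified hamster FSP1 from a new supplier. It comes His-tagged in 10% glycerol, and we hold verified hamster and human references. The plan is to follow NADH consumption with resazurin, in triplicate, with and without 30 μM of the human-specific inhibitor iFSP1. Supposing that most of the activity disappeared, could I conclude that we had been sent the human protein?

That inference needs the alternative to be impossible: the correct protein must be unable to respond at my dose. But where does "specific" come from? If it describes what happens in cells, it says little about a generous dose applied to pure enzyme. The less sensitive species may simply have a curve further to the right.

In my case, the hamster curve is the missing information. Should it fall below 30 μM, authentic protein would look human, and I would accuse the supplier wrongly.

Mouse gives me good reason to check. Its cells are spared by iFSP1, yet its purified FSP1 has an IC50 of about 13 μM in this assay, versus 0.33 μM for human. That predicts a 70% loss at 30 μM, with good discrimination near 2 μM. The cause is unresolved, so I cannot deduce how hamster will behave.

I will titrate both references over 0.01–100 μM, if it stays dissolved, keeping substrates constant. If the curves separate, I will test the new lot near the geometric mean of their IC50 values, against limits from independent runs. If they overlap, or the lot falls between the limits, I will get an intact mass before writing to the supplier.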